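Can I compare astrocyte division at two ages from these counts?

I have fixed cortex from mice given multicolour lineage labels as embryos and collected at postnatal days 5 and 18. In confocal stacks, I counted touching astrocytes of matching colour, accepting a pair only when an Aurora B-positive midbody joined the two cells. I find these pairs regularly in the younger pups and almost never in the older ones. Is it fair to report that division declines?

Yes. Pair counts mislead when closeness alone defines a pair, because sister astrocytes separate less as the cortex matures and can apparently remain neighbours long after dividing. Counts of that kind stay high even when proliferation has nearly ended.

Your pairs also had to share an Aurora B-positive midbody, a short-lived feature of cytokinesis, so old neighbours are excluded. For each mouse, calculate 100 × cells in midbody-linked pairs / labelled astrocytes examined. Compare the ages with mice as replicates, and report the decline as you intended.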